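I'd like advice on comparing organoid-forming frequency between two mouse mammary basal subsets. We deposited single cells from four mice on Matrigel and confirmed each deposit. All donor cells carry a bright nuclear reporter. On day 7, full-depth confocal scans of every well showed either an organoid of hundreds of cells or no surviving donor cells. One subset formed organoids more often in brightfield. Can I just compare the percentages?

A hasty reading of such percentages can mistake smaller clones for fewer founders. That happens when wells scored as empty hold living clones below visible size, as is common with mammary luminal cells, and it calls for replating every well into a colony assay. Your scans, however, show that the negative wells contain no surviving donor cells and that every clone is large. There are no hidden clones for replating to recover, so you can compare the percentages.

For each mouse and subset, divide the wells with an organoid by the wells that received a cell. Keep wells whose founder died in the denominator. Calculate the difference between subsets within each mouse, plot all four pairs, and report the mean difference with a confidence interval. Treat the mouse as the biological replicate, since wells from one animal share a preparation.

Describe the result as organoid-forming frequency under your culture conditions, and mention the confocal observations in your methods so that readers know what the negative wells contained.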